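A DNA replication researcher would naturally assume that structures restored by a nuclease inhibitor had previously been digested. Yet mirin, which restores backed-up replication forks in repair-deficient cells, also suppresses the gaps left by a competing restart process. It possibly makes more forks back up, so the recovery can exaggerate digestion.

In general, a drug may alter the supply of material to the step it blocks.

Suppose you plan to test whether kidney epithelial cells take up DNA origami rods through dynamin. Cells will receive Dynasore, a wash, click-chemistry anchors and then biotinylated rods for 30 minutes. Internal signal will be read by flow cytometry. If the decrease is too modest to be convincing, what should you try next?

The amount inside depends on supply as well as passage, and a change in either gets booked to the drug's target. Attachment supplies rods for entry as reversal supplies forks for digestion. If Dynasore reduces attachment, you will overrate dynamin, and a stronger dose might only enlarge the error.

With DNA nanospheres on endothelial cells, endocytosis inhibitor pretreatment lowers surface binding as well as uptake, even with synthetic anchors. The cause is unknown, and for rods on epithelium this is only a suspicion. Plan for both signals to fall, and check before escalating.

1. Titrate Dynasore against cell health and binding at 4 °C, keeping buffer and treatment order constant.
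2. In uptake samples, fix and saturate external rods with one streptavidin colour, then permeabilise and apply a second.
3. Vary the rod dose in vehicle-treated cells, and plot internal against surface signal.
4. Infer impaired entry only if treated cells fall below that curve.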